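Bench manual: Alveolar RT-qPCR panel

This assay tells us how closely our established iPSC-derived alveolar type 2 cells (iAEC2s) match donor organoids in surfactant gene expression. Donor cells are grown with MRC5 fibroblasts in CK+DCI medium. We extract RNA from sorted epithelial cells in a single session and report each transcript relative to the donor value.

1. Set up donor cocultures about 21 days before extraction, because they grow slowly.
2. Start iAEC2s in CK+DCI about 7 days before extraction, so both reach similar confluence together.
3. Do not add MRC5 to iAEC2s for consistency. Inside a week, SFTPC drops and some cells turn transitional and KRT17-positive, making the line score falsely low. Sorting away fibroblasts cannot undo this.
4. State both culture conditions, because fold changes also reflect feeders and duration.
5. Test new lines for both markers after a week with and without feeders, as the supporting evidence is limited.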